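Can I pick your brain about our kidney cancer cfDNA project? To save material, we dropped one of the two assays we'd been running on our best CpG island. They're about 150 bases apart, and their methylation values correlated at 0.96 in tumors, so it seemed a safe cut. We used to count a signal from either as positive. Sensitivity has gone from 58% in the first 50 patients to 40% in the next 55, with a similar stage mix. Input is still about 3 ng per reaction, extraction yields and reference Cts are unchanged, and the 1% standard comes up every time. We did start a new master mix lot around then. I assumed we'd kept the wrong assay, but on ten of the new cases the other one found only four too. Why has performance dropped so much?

Most likely you lost a second chance to catch a rare molecule. Three nanograms is about 900 genome copies, fewer if measured before conversion, so at 0.1% tumor fraction a reaction averages less than one target. Because cfDNA fragments are only about 165 bases long, your assays mostly sample different molecules, even though they agree in tumors, where template is plentiful.

The numbers fit. Two independent assays that each detect 40% would together detect 64%, close to your original 58%. That also explains why the other assay did no better alone. Your 1% standard holds about nine copies, so it would keep coming up.

Chance could contribute, since 58% versus 40% is borderline at these sample sizes. The master mix is less likely, although your controls could miss a small loss near the detection limit.

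I would work through it in this order:

1. Rescore the first 50 patients using only the retained assay. If sensitivity falls to about 40%, you have your explanation without using any sample.
2. Check whether the two assays found the same patients among the ten new cases. Different patients, with late Cts, would support sampling as the cause.
3. If the retained assay alone scored near 58% originally, compare the old and new lots (or a fresh one) on about 20 replicates of fragmented standard at one to three copies. Replace the lot if it clearly detects fewer. If they match, suspect differences between the cohorts.

The fix is to restore both assays and duplex them, so that each sees all the DNA at no extra cost in material. Check that duplexing preserves detection at low copy number, watch for a longer product from the outer primers, and recheck specificity in controls.

If they interfere, put the second assay on the opposite converted strand or use another marker. More plasma per reaction will help too, since kidney cancers tend to shed little DNA.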